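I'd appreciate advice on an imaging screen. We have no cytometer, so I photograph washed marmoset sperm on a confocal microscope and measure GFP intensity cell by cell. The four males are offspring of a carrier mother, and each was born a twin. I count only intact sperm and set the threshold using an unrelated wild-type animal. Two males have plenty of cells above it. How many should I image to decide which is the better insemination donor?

More images will not identify the better donor. Your microscope detects protein, and a glowing sperm need not contain the gene. In carriers, developing sperm share protein through cytoplasmic bridges. Even a non-carrier can have fluorescent sperm when his twin is transgenic. The evidence for this is slight and comes from cytometry, but imaging cannot establish the protein's origin either.

I would spend the effort on DNA instead.

1. Take a skin biopsy from all four males and grow fibroblasts. Freeze, thaw and reculture them for five days or longer, which depletes blood-derived cells acquired from the twin.
2. Treat cells from a female with a twin brother the same way, and confirm that SRY is undetectable.
3. Amplify the transgene from each male's fibroblasts and sperm, including host-gene, positive and negative controls.
4. Use a donor positive in both. Reject one negative in both, however bright his images, and repeat doubtful results with purified sperm.

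Confirmed males with one hemizygous insertion each have the same expected transmission of 50%, even if their brightness differs.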